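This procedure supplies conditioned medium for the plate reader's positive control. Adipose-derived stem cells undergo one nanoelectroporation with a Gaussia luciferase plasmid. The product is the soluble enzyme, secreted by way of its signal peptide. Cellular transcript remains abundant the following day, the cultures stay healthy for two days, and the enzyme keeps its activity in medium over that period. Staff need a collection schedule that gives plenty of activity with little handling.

1. Confirm which product is being collected. When the product is mRNA inside extracellular vesicles, loading can peak about 8 hours after plasmid nanoelectroporation and fade despite continued expression, which calls for early sampling. Here it is a soluble protein leaving by the ordinary secretory pathway, so the timing of vesicle loading does not govern the harvest.

2. Add fresh medium after poration and leave it for the usual 24–48 hours. The cells keep translating the transcript, and the stable enzyme accumulates. Favor the longer time when more activity is needed.

3. Inspect the cells and collect the medium once. A single harvest captures the accumulated enzyme with the least handling.

4. Spin out cells and debris and keep the supernatant. The enzyme is free in solution, so no vesicle isolation or particle counting is required.

5. Assay a dilution series with coelenterazine, using medium from untransfected cells as the blank. This identifies a dilution within the reader's linear range.

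6. Freeze single-use aliquots labeled with their activity, so that every control has the same handling history.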